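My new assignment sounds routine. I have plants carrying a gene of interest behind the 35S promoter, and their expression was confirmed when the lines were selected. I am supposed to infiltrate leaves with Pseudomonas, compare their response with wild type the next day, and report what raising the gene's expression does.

Will expression still be raised when I take that reading? Infiltration can push 35S output either way or leave it alone. No one has explained why labs differ, so only measuring my plants will settle it. The native gene might also switch on and close the gap.

I will sample the very leaves I score, including mocks, and quantify combined native and transgenic RNA and protein against references unaffected by infection. Infected transgenic over mock transgenic shows retention. Infected transgenic over infected wild type decides whether I can say "overexpressed".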